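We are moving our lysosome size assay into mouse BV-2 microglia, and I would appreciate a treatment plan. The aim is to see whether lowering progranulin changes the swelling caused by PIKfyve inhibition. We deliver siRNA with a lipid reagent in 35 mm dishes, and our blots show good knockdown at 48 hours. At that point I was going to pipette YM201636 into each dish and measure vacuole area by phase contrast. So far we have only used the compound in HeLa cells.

The most important change is to wash the cells at least three times before they see the drug. YM201636 can readily precipitate with transfection reagents, so adding it to the existing medium could give each dish a different dissolved dose. A single exchange still leaves residue, and waiting 48 hours is not known to solve the problem.

1. Set up progranulin siRNA, non-targeting siRNA, mock-transfected and untransfected dishes, each with drug and vehicle arms.
2. Warm at least 8 mL of complete medium per dish to cover washing and treatment.
3. Prepare the inhibitor in fresh medium that has had no contact with the lipid reagent. Prepare matching vehicle medium.
4. Draw off the old medium, gently add about 2 mL of drug-free complete medium, rock the dish and aspirate. Do this at least three times without letting the cells dry. Handle all groups identically.
5. Apply the treatment medium, start timing and return the dishes to the incubator.
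6. Examine them for crystals or new particles just after dosing and again before imaging. The transfected vehicle dishes show what the background looks like.
7. Compare vacuolation in mock-transfected and untransfected cells given the same batch of drug medium. If the mock responds less, or you find precipitate, repeat with extra washes before considering a higher dose.

Use this procedure first to establish concentration and timing in BV-2 cells, since your HeLa conditions may not transfer. Do not take the mere presence of vacuoles as proof of full delivery. In HeLa cells, as little as 100 nM for four hours has mild effects, so a dish could lose much of a micromolar dose and still respond.

If progranulin knockdown changes the response, confirm it with apilimod, starting at around 30 to 100 nM for four hours.

The precipitation warning is a bench observation about YM201636 alone. Its extent and mechanism are unknown, and three washes has not been shown to be optimal, which is why steps 6 and 7 matter.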